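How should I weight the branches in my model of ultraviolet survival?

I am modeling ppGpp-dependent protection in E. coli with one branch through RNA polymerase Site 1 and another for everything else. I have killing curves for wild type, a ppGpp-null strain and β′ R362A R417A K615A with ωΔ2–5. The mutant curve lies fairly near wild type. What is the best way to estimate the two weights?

Best answer: Those curves will underweight Site 1. Your allele mostly removes phosphate contacts and spares guanine recognition, so you cannot assume it sets that branch to zero. Collect a curve for β′ K615A I619A D622A Q623A with intact ω, which disrupts the guanine pocket. Verify that its purified elongation complexes have lost radiolabeled ppGpp binding and that the mutation adds no sensitivity in ppGpp-null cells. Then fit using that strain. Expect nearly null sensitivity, which puts most of the weight on Site 1 and leaves a small remainder at low doses.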